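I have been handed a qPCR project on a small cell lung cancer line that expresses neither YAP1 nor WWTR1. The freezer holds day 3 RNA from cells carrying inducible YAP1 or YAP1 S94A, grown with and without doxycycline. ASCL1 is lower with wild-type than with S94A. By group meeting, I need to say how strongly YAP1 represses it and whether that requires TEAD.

A YAP1 protein that cannot bind TEAD still has its other interaction domains, so it can shift a transcript by itself. In virus-positive Merkel cell carcinoma, S94A can raise T antigen while wild-type lowers it. That evidence comes from very few lines, and I cannot assume it applies to ASCL1. But if S94A does raise ASCL1, dividing by it would count that rise as repression.

So I need inducible GFP in the same vector. My uninduced samples offer a first look, but cannot account for doxycycline or the burden of making extra protein. I will grow all three lines together, induced and uninduced, and confirm that only wild-type turns on CCN1.

For each line I will calculate L = log2(induced/uninduced). My slide will show W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), each tested two-sided.

Negative W with zero or positive M would support TEAD dependence. Similar drops would suggest stress or a TEAD-independent route. Either way, the fold repression I quote comes from W alone.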